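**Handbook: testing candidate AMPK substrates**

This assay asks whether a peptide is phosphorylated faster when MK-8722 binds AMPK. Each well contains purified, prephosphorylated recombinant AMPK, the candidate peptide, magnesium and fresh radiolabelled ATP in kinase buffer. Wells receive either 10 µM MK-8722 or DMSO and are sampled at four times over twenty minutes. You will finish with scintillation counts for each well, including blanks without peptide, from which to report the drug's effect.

These wells contain no mitochondria. In cells, 10 µM MK-8722 can impair respiration and activate AMPK indirectly by raising AMP, so isolating allosteric effects requires a lower dose. That route is absent here.

1. Keep the drug at 10 µM, because there is no respiration to disturb.
2. Subtract the blanks, because some counts do not come from the peptide.
3. Fit the linear part of each time course, because substrate depletion slows the reaction.
4. Divide the treated rate by the DMSO rate, and report the ratio as direct activation.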